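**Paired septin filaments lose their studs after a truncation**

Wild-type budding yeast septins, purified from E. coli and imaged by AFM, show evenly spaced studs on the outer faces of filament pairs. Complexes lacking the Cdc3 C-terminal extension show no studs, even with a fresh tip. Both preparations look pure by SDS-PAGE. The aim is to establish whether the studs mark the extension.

**Possible cause:** The studs may be the extension or bacterial lipid whose retention depends on it. Both would be periodic and lost on truncation. Lipid seems able to accompany septins through detergent lysis, 1 M KCl and two cobalt columns, although only imaging and deletions support this.

**Diagnosis:** Test both constructs directly, since gels cannot exclude lipid. Make chloroform and methanol extracts, including one of buffer. Screen them by thin-layer chromatography or mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent. Calculate phospholipid per octamer from phosphorus in the washed organic layer, using standards and a recovery spike. Total phosphate would also count nucleotide. In the images, look for fusion or spreading into 4–5 nm sheets.

**Remedy:** Wash lipid-positive protein with CHAPS on the column before tag cleavage. Clear the detergent, recheck lipid content and octamer integrity, and image before and after adding lipid back.

**Interpretation:** Disappearance followed by return strongly supports lipid. Uniform, extension-sized studs with sensitive negative assays support protein. Report fusing studs as putative co-purified lipid clusters until they are chemically tested.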